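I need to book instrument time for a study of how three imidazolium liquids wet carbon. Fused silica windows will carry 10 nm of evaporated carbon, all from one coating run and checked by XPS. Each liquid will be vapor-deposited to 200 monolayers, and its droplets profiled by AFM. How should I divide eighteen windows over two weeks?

Batch variation would worry most people, but a single coating run takes care of it.

Before counting replicates, I notice that the schedule relies on an unfastened layer staying in place under liquid. When such a hold gives way, the measurement continues on a changed arrangement. In skin permeation tests, loosely weighted microneedles can rise out beneath the drug solution, making the drug seem unable to cross.

My equivalent would be carbon retreating from silica. I could then rank the liquids partly by how much silica each uncovers, and six replicates apiece would simply repeat the mistake.

Ionic liquids can displace evaporated carbon after XPS has shown it complete. A 20 nm film on ITO opens by about 200 monolayers, and by 100 with a short-chain triflate. My thinner film on silica needs its own limits. Week one therefore gets nine windows, with each liquid at 25, 50 and 100 monolayers, followed by SEM between droplets and AFM for 10 nm steps. Week two gets triplicates at a dose that the coating tolerates with all three liquids. If there is none, I will pilot lower.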